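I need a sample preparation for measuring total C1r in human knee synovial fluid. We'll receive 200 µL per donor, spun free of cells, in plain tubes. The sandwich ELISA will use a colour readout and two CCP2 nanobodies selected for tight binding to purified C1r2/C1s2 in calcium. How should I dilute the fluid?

My target may arrive with partners that were absent during selection, and an obstructed site goes uncounted however good the binder. The receptor Siglec-1 partly evades a strong antibody just by holding sugars on its own cell. Joint fluid contains C1q as well as C1s, so its C1r may be inside calcium-dependent C1. I might mistake low readings for complement consumption.

In serum, such nanobodies can fail even at 1:100, probably because C1 masks their epitopes, and chelation permits detection. For joint fluid that's only a suspicion. I'll titrate fluid and purified C1r in PBS, 0.05% Tween-20 and 0.5% BSA, with and without 5 mM EDTA. If just the fluid gains signal, EDTA goes into every sample and standard, with no added calcium.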